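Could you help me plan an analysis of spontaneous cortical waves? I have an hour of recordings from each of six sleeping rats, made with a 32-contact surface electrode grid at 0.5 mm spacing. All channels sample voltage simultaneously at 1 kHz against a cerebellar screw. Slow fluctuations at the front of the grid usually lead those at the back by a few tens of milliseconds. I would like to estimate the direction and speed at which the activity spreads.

You can use a standard propagation analysis. Lags need extra care when activity is inferred from BOLD or another blood signal, because regional differences in vascular response can mimic a wave, even after global signal removal. Evidence on the extent of that effect is mixed, so check it with a synchronous stimulus if you ever add imaging. Your grid records voltage, so no vascular response stands between the activity and your measurement, and no hemodynamic correction is needed.

Remove bad contacts and movement periods, then apply the same zero-phase 0.5–4 Hz filter to every channel. Detect individual slow waves and cross-correlate each contact with a central one over each event. Keep clear peaks that exceed those from mismatched events.

For each wave, fit lag = a + bx + cy to the contact positions. The vector (b, c) points in the direction of travel, and speed is 1/√(b² + c²). Discard poor fits and summarize by rat. Check that the direction holds in both halves of each recording, then report the propagation estimates.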